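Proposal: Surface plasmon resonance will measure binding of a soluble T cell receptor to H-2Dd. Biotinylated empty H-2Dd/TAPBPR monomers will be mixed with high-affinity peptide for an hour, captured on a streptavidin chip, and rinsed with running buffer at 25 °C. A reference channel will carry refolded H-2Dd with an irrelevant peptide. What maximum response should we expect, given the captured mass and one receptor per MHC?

Review: Bulk refractive shifts and nonspecific binding, the customary concerns, are covered by the reference channel.

The calculation, however, assumes that a temporary binding partner has been wholly replaced. Such a partner can slow the entry of its successor, and rinsing carries away only the molecules that have dissociated.

Any TAPBPR captured here would add mass while marking MHC that may lack peptide. I would therefore expect a maximum below your calculated value, which you might misread as denatured protein. This is a suspicion for a chip, and I cannot predict the shortfall.

On tetramers the problem is established: H-2Dd retains TAPBPR after an hour with high-affinity peptide, despite extensive washing, and its staining EC50 rises roughly 2.5-fold. Please load in solution overnight at 4 °C, with ten moles of peptide per mole of MHC. Capture a portion on streptavidin beads, wash it, and run a gel alongside an unloaded control. The TAPBPR band at 45–50 kDa should have vanished. Confirm that before using captured mass to predict a response.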